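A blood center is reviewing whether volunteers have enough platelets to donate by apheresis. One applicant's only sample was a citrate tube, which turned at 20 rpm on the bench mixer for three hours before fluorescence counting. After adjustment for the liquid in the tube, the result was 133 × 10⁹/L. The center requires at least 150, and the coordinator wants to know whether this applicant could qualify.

Rejecting this applicant would probably exclude someone with a normal count. Platelets that clump escape counting, so measured = fresh × (1 − loss), and therefore fresh = measured / (1 − loss).

Citrate standing for three hours loses roughly 15%, within the familiar 10–20% allowance. Gentle turning doubles that to about 30%, giving 133 / 0.70 = 190.

Switching to magnesium sulfate helps only if tubes stand still, because rotated ones lose about a third. EDTA counts hardly move. Since 190 is approximate, decide eligibility from a new, promptly counted sample.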